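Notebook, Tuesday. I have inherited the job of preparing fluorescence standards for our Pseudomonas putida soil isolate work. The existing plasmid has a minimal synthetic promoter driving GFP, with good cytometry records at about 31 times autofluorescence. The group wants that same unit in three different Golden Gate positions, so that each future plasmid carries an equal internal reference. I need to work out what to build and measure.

I can't assume these will be equal. Each position puts a different scar just upstream of the -35 box, where polymerase makes contact. In E. coli, that alone can shift expression more than tenfold. Such a loss would leave me 1 + 30/10, or four times background, which is visible but useless as an equal reference. Neither the effect's size nor the remedy is validated for Pseudomonas, so I will measure all three junctions in our host.

If they agree, I am done. Otherwise, I will ask whether the reference can always keep its original junction. Failing that, I am tempted to design a bland spacer, but those change expression unpredictably too.

I will instead put 36 random bases between scar and promoter in the worst position and measure about two 96-well plates of clones. I want geometric means that match the existing plasmid. After retesting and sequencing, I will move spacer and promoter together into the other positions. Only measurements on the finished plasmids will tell me whether the insulation holds.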